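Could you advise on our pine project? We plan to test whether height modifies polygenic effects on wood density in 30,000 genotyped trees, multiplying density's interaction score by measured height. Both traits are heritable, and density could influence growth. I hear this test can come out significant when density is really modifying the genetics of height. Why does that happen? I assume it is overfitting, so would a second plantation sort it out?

Replace measured height in the product with height's additive polygenic score, keeping your main effects and training all scores in separate trees. Sizeable reverse interactions do produce false positives, and the reason follows directly from the algebra. Height then contains g×density, where g is a genetic value. Your interaction score captures g, so the product contains density itself. A second plantation would probably repeat the error.

Rescan and test both ways, correcting for both. A solitary hit may reflect unequal power, so simulate on your genotypes, and require roughly 5% false positives and useful power each way before naming the modifier.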